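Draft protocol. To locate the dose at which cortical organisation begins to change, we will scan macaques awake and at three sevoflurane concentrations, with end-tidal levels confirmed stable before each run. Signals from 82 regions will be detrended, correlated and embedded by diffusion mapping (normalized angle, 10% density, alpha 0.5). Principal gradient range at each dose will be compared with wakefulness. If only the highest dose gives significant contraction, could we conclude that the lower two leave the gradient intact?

Comments. Incomplete equilibration would be the obvious objection, but the end-tidal check answers it. My concern is that a threshold is being inferred from a measure that keeps only the strongest part of the signal. Where a method dulls differences, the point at which it first responds may be merely its own detection limit.

The draft describes each region by about eight connections, then applies a kernel that draws high and low affinities closer together. These settings can leave real anaesthetic contraction undetected, probably because too little contrast survives. The apparent threshold could therefore be too high, with active doses labelled inert.

The proposed conclusion would not follow. At this resolution, a cosine kernel or 50–90% density can show contraction where the defaults show none, so both choices need broad variation, fixed in advance. Support comes from few animals and does not identify a best pipeline. Please amend as follows.

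1. Make cosine at 10% density the primary analysis. Hold alpha at 0.5, since changing it achieves little.
2. Repeat with normalized angle at 10%, 50% and 90% density (BrainSpace sparsity 0.9, 0.5 and 0.1).
3. Test every affinity graph for connectedness, and raise density for all scans if one fails.
4. Compare doses only under identical settings, and check that the direction holds across variants.
5. Present standardized effect sizes with confidence intervals for every dose and variant, without choosing among them by p-value.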